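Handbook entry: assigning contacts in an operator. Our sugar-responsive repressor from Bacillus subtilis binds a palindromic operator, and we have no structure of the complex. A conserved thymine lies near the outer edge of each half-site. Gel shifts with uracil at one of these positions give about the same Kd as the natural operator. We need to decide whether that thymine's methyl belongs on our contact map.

Matching Kd values arise either when a methyl contributes little or when the complex rearranges and recovers the lost energy. Uracil affinity alone cannot separate these cases.

1. Order roughly 60-base-pair duplexes with T:A, U:A, C:G and 5-methyl-C:G at the position, because the cytosine pair tests the methyl again. Leave the other half-site intact to confirm occupancy.
2. Measure all four affinities in replicate so that you know the error. Calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], with RT = 0.59 kcal/mol at 25 °C.
3. Footprint the T, U and methylcytosine duplexes, labeled at one end, with DNase I, both free and saturated. Read the free lanes first, since substitution itself can change cleavage.
4. Count methylcytosine rescue with a normal footprint as support for recognition. Set aside the uracil estimate if cleavage differs only with protein, because it describes another complex.
5. Record "important contact unlikely" only when both comparisons are flat, binding stays specific and footprints match. Two nonspecific cytosine duplexes settle nothing.

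Evidence for compensation is thin and indirect. Rescue can also reflect DNA shape, so mark contacts as provisional.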